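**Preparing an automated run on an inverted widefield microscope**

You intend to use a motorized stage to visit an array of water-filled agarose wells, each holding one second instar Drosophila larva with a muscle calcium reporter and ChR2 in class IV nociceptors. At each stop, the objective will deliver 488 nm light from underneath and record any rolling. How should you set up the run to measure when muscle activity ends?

Most people first collect equal numbers of clockwise and counterclockwise rolls. Those come out about even anyway, yet only around one roll in five shows the facing muscles relaxing.

**Check.** Tally the visible phase in about 20 rolls. An even split needs no changes.

**Action.** If relaxation is uncommon, test an overhead stimulus and look for a reversed tally. The imaging beam also drives ChR2, and it may or may not be possible to dim it enough. If you remain short, extend the run. Start from an unvalidated estimate of six rolls per relaxing view, and load many more larvae, as most will not roll. Should that cost too much, pilot activation of the downstream Goro neurons. This produces both orientations, but a better yield is unproven, and some rolling pathways bypass these cells.

**Why does contraction dominate?** The cause is unknown. Larvae roll toward nociceptive input, so stronger excitation underneath could explain it, but so could gravity or contact with the glass.

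**Decision.** Schedule the longer run unless a fresh 20-roll tally shows that an alternative supplies more relaxation.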